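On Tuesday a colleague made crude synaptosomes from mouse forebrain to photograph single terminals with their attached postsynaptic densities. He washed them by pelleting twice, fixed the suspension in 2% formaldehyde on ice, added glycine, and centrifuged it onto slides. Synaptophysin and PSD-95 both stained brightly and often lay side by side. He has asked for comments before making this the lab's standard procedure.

Switch to the crosslinker EGS, at 2–2.5 mM in PBS for 10 minutes, and quench with glycine. Formaldehyde makes free synaptosomes stick together despite chilling and quenching, so some of those adjacent spots may come from unrelated synapses. Then simply rest the suspension on polylysine-coated slides for an hour. Opposite charges hold the particles there, making centrifugation and surface crosslinking unnecessary.

Work promptly and cut the pelleting washes, because unfixed material aggregates too. Before accepting the pairs, stain for VGLUT1 and VGAT. These rarely share a terminal, so particles carrying both suggest aggregates.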